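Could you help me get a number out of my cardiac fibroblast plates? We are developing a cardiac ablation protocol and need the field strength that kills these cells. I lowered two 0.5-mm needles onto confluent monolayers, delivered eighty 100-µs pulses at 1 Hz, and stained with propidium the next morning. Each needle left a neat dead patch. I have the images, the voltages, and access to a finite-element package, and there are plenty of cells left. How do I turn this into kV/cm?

Repeat the exposures with a wider cathode, stain at 2–4 hours, and measure at the thin anode.

Lethal trains of pulses this long can cover a thin cathode with insulating bubbles. These redistribute the current, so a simulation of uniform medium may be wrong at both needles, by an unknown amount in either direction. Overnight, dead cells can also detach and survivors can fill the space. The border then sits in a stronger field, and losing a fifth of the radius adds about a quarter to the threshold. Neat patches rule out neither problem.

1. Mount a 1.2-mm cathode and a 0.5-mm anode with their centers 2.2 mm apart. The wider cathode has a lower surface field. Watch it for gas during your strongest train.
2. Model those electrodes, your well, and your liquid depth at 1 V. Read the field per volt, e, about 5 µm above the bottom.
3. Pulse in medium with 25 mM HEPES, at a voltage that places the border 0.3–1 mm from the electrode. Check heating with a thermochromic sheet under the tips.
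4. Stain with propidium at 2–4 hours. Staining within minutes would include cells that later reseal.
5. Measure r from the anode center to the border, perpendicular to the line between the electrodes. Cells may peel off near the cathode, so avoid that side.
6. Multiply the applied voltage by e(r) to get the threshold.
7. Repeat at another voltage. The border should move while the threshold holds.

Results from other labs are mixed, and the electrode dimensions rest on qualitative observations, so verify this on your bench. Fibroblasts may also die on a different schedule. Stain separate wells at times up to 24 hours and adopt the time of the largest lesion after resealing. Your number will apply only to eighty 100-µs pulses at 1 Hz and will need separate validation in heart tissue.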